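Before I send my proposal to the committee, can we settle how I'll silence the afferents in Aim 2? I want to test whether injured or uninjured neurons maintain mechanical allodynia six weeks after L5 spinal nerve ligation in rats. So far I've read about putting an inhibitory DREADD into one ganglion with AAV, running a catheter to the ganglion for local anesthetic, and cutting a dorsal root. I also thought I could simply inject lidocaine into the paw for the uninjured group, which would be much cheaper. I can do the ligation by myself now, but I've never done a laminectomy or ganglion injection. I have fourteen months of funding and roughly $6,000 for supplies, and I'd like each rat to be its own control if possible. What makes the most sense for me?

I'd use local anesthetic through a catheter to the injured L5 ganglion. It's affordable, reversible, and makes each rat its own control. Frame the aim as testing whether L5 activity is necessary, because spared afferents carry at least part of your test stimulus. Paw lidocaine or L4 root section would reduce withdrawal whichever population maintains the allodynia. L5 axons can also grow around the ligature and reach the paw by three to four weeks, so at six, paw lidocaine may block both populations.

1. Allow three months to learn placement from an experienced surgeon, starting with cadavers and dye. Approaching through the foramen avoids a full laminectomy.
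2. Implant around week five to limit fibrosis, then confirm that thresholds haven't shifted.
3. Pilot roughly 10 microliters of 1 to 2% lidocaine, allowing for dead space, and test a consistent site in L4 territory every 10 to 15 minutes until recovery.
4. Give lidocaine and saline in blinded, randomized order, 48 hours apart. Budget for about sixteen rats to finish with twelve, plus pilots and shams.
5. Check for spread to L4, which would mimic success. Confirm preserved pinch responses and gait, unchanged sham thresholds, and dye placement at necropsy. Include the same dose systemically.
6. Check for regrowth, which may vary with technique. In a few pilots, inject DiI into the paw just after ligation and look for labeled L5 neurons at six weeks.

Reversal supports a role for injured neurons, through either spontaneous firing or regenerated paw input. Persistence despite a verified block implicates spared afferents or central mechanisms, without separating them.

DREADDs suit prolonged or cell-selective silencing, but virus and validation would strain your budget. Name L5 dorsal rhizotomy as your fallback, recognizing that it's irreversible and can itself cause hypersensitivity.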